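Dear student,

Seeing a piece of chick retina ignore a flash of light, you might hastily decide that it was poor tissue all along. Yet corners left by cutting tend to start a wave of depolarisation that can silence the whole piece, probably through slight mechanical injury. Physiologists therefore cut rounded pieces.

You might likewise blame the cell line when muscle precursors make few fibres after receiving DNA in suspension with a polymer. They do better when treated as an attached layer, possibly because detachment and concentrated polymer stress them. In both cases, something done to living material beforehand shows up looking like a property of that material.

Now to your project.

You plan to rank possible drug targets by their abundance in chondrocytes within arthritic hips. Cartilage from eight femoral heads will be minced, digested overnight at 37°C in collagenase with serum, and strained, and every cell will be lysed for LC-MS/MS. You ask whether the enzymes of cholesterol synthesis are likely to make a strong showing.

Your digest, like the cut and the transfection, acts on cells that are able to answer it, and your ranking would include their answer. The analogy can't give the direction, and indeed both my examples lose function. It happens to be known that isolation raises several cholesterol synthesis enzymes in chondrocytes, by roughly fivefold or more. Expect them to rank higher than they deserve, tempting you to pursue targets that are much scarcer in the patient.

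Retina and muscle cells have to keep working, so they must be treated more gently. Yours can be stopped altogether, which a quick digest with a translation blocker would fail to do. Fix the fresh cartilage first, in 0.1% paraformaldehyde for 2 hours at 4°C. Wash it in PBS, then use 0.1% pronase for an hour and 0.1% type I collagenase overnight, both at 37°C. You will still recover the cells, with some 7,000 proteins from which to build your ranking.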